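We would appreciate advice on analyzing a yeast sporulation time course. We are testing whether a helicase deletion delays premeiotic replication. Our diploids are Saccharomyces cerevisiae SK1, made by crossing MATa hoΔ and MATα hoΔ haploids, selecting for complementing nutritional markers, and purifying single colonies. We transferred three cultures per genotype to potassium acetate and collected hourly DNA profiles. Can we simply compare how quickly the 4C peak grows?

Yes. That comparison becomes unreliable in fission yeast diploids made from standard h⁺ and h⁻ stocks by ade6 complementation, where some cells express one mating type or mate, probably because switching continues. Your budding yeast lack HO, the endonuclease that initiates their switching, so they are stable MATa/MATα nonmaters and need no rebuilding.

Exclude clumps, confirm that the cultures began with similar G1 fractions, and plot the proportion at 4C for each hour. Estimate when each culture completes half its rise, then compare those times between genotypes, with your usual nuclear staining to follow meiotic progress.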